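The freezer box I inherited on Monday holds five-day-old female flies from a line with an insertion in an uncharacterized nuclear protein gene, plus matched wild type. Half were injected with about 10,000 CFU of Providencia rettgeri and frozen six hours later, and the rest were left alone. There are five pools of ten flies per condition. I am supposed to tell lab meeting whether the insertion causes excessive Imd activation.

Most people would start with Diptericin, and it would tell me the infection worked. But at this dose and hour it can match wild type despite the loss of a negative regulator, leaving me with a complete false negative. My answer will rest on Attacin D, which can climb further and is driven by Imd alone here.

I'll run AttD, Defensin and RpL32 on all four conditions. For each pool, ΔCt is target minus RpL32, ΔΔCt is that value minus the infected wild-type average, and relative expression is 2^(−ΔΔCt).

Defensin is there for a clue about mechanism. It needs only Imd after Listeria, but both Imd and Toll after P. rettgeri, and that shared control can obscure a Pickle-like repressor of Relish-only transcription. High AttD with ordinary Defensin would suggest such selectivity. If both are high, general restraint fits better.

The support for this is narrow and not consistent across labs, so I'll infect pirk mutants to see whether AttD detects derepression in our hands. Any positive result will also need confirming over a deficiency.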